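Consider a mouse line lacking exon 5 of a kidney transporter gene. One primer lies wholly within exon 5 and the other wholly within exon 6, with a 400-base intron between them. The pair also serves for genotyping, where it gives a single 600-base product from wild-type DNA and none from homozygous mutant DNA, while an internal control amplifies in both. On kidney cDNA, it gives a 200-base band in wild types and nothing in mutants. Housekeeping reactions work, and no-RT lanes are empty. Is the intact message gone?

The answer follows from listing the templates that could carry both primer sites and working out what each would produce.

1. The normal gene contains the intron, so its genomic product is 600 bases long. Splicing removes 400 bases, which makes the cDNA product 600 − 400 = 200 bases long.

2. The mutant allele has lost one primer site. Neither its DNA nor any RNA made from it can give a product with this pair.

3. Some genes have a third template, a retrocopy, formed when spliced mRNA was reinserted elsewhere as DNA. A recent copy can retain both sites and would survive the deletion. If transcribed, it would supply a 200-base RT-PCR band even in a true null, and products would have to be assigned by sequencing or diagnostic digestion.

4. Because such a copy lacks the intron, it would also give a 200-base product from genomic DNA. That would happen in both genotypes, whether or not the copy was expressed.

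5. Genotyping has already put these same primers on genomic DNA. Wild types gave only the 600-base product, and mutants gave none despite having amplifiable DNA. There is therefore no sign of a copy that this pair can amplify, and the empty mutant cDNA lanes agree.

6. The remaining controls cover the ordinary alternatives. Housekeeping products show that the mutant cDNA is usable, and the empty no-RT lanes show that the wild-type band came from RNA.

The usual reading is thus correct. Assign the wild-type band to the transporter gene and report that its intact message is undetectable in mutant kidney. No cloning or digestion is needed.

As with any exon deletion, this conclusion covers transcripts containing the deleted sequence. To learn whether a shorter message skips exon 5, amplify with primers in exons 4 and 6.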